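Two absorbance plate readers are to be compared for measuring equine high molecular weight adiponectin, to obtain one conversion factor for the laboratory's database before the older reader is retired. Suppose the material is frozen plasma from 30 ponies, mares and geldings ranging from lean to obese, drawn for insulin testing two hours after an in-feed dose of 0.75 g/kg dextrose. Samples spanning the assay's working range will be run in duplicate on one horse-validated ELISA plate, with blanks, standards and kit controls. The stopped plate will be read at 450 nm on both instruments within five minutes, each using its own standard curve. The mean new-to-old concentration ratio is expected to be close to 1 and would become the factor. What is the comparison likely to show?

Let's start with the adiponectin in the pony. Dextrose, sex and body condition might affect how much reaches the tube, and freezing might alter some of the large complexes. But all of that happens before the plate is read, so both instruments inherit the same result, and the samples span the working range regardless. The same goes for incomplete capture, plasma interference and pipetting error, since both readers look at the very same wells.

By then, what we're measuring is a yellow dye. Could it change between readings? Stopped product does slowly fade, but five minutes should allow very little loss, and proportional fading would affect standards and samples alike. The second reader's own curve would absorb it.

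Next the dye becomes an absorbance, and here the instruments really could differ, through filter bandwidth or calibration. Say the new one reads everything 5% higher. Its standards also read 5% higher, so the difference cancels on conversion to concentration. What if one reader compresses the darkest wells through stray light? A sample that matches a standard in color still matches it on either instrument, so smooth compression is largely calibrated out too. It could cost some precision near the top, just as reading noise will near the blank, but these samples don't require extrapolation.

Is one plate enough, then? It wouldn't describe variation between kit lots or runs, but the factor only has to describe the change of reader, and thirty paired samples on a shared plate isolate that well.

So I'd expect closely agreeing concentrations and a mean ratio near 1, with somewhat more scatter at the ends of the range, even if the raw absorbances differ. I'd run the comparison as planned and use the measured ratio as the factor.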